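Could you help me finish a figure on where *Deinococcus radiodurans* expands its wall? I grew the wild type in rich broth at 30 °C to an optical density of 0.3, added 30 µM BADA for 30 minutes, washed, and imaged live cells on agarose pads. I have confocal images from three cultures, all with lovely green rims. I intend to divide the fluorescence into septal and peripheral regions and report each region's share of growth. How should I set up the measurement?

That calculation would wrongly assign nearly all growth to the periphery. Septa in this organism grow while remaining essentially unlabeled by such a pulse. Use the labeling boundary as a landmark and measure changes in length.

1. Repeat the pulse, adding 15 µM Nile Red halfway through. Wash and image a sample. Verify green rims and red-only septa in separate channels, since the supporting evidence is slim and faint labeling is possible.
2. Incubate the rest for one measured doubling, roughly 130 minutes, confirming normal growth. Image a fresh sample, because two-laser time-lapse can arrest cells.
3. At each time, select 40–50 newly separated, symmetric pairs without fresh ingrowth, spread across your cultures. Starting rims should be fully labeled.
4. Initially, measure one cell's green wall and red-only septum. Afterward, measure both kinds of wall around a daughter pair's exterior, where the old septum now lies. Leave out the new septum.
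5. Compare times with Mann–Whitney tests.

If BADA remains in place, longer green stretches indicate peripheral growth and longer red-only stretches indicate septum-derived growth. Expect both.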